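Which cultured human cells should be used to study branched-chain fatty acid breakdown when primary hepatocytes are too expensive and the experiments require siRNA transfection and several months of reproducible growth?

HepG2 cells are the best starting point. They are inexpensive, liver derived, easy to silence with siRNA and stable enough for months of work. They also have plenty of peroxisomes and carry out both alpha-oxidation of phytanic acid and beta-oxidation of pristanic acid.

Buy authenticated stock, freeze a large early bank, and keep experiments within about 15 passages of thawing. Grow them in MEM or DMEM with 10% FBS, reserving a single lot because bovine serum contains variable amounts of phytanic acid. HepG2 clump, so reverse transfection of a well dispersed suspension works best, typically with 10 to 20 nM siRNA and RNAiMAX. Use two independent siRNAs and a non-targeting control, and check protein at 72 to 96 hours. Peroxisomal enzymes can persist for days, so a second transfection may be needed.

Before committing, confirm that your stock gives measurable flux with both substrates, since a liver line can retain one pathway and lose much of the other. Around 10 to 25 µM fatty acid bound to BSA is a reasonable start, using radiolabel or deuterated substrate with mass spectrometry. Knocking down PHYH for alpha-oxidation and HSD17B4 for beta-oxidation shows whether the assay can detect a decrease.

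Huh7 is the closest alternative and is better for imaging because the cells grow flatter. Skin fibroblasts are the established diagnostic model and the best choice when patient mutations matter more than liver identity, although long projects call for hTERT immortalization. HEK293 cells suit knockout and rescue studies. Differentiated HepaRG cells are closer to real hepatocytes, but take about a month to prepare, cost more and are harder to transfect. Avoid the immortalized hepatocyte line called IHH, which oxidizes phytanic acid poorly because it lacks PEX7, the receptor that imports PHYH into peroxisomes.

The main weakness of HepG2 is low PPAR alpha and cytochrome P450 activity. If induction by fibrates or omega-oxidation is central to the project, use HepaRG, or confirm the key result in one batch of primary hepatocytes.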